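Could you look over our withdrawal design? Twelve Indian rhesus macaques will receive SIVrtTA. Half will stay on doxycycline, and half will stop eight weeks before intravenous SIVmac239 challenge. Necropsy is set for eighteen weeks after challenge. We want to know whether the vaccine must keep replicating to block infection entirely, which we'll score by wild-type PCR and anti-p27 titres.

Add unchallenged vaccinees on each doxycycline schedule, with matching necropsy dates. You need them because animals scored as fully protected can have node CD8+ responses to challenge-specific Nef. Splenic Nef staining also occurs after SIVrtTA, though that rests on unquantified observations. The likeliest explanation is infection that was subsequently suppressed or cleared.

Test mesenteric node cells with Nef peptides and stain spleen for wild-type Nef, blinded, including naive and infected controls. If unchallenged vaccinees react similarly, don't reclassify on that assay. If signals require challenge, report probable controlled or cleared infection.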